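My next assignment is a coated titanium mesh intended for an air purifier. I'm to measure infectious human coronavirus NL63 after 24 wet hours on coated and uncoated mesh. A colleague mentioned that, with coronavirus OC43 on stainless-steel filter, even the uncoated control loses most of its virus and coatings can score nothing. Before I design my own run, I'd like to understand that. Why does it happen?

The loss comes from contact with the filter. OC43 drops around 4.5 log on it in a wet day, whereas decay on plastic accounts for less than 1 log. Inactivation by the steel is the leading explanation, with slow capture in the mesh a less likely one. The low scores are then arithmetic: bare minus coated measures only what a coating adds to an already large reduction.

I can't assume the same for NL63 on titanium. Even on that steel filter, influenza A, adenovirus and rhinovirus lose only about 1 log. Still, checking is cheap.

I'll put the same inoculum on triplicate sterile plastic dishes, incubate them beside the meshes, and recover extra uncoated mesh immediately. In mean log₁₀ titres per cm², immediate minus plastic will give decay, and plastic minus uncoated will give the titanium mesh's effect.

If uncoated stays near plastic and comfortably detectable, the standard comparison will do. Otherwise I'll also report plastic minus coated, marked as a nonstandard whole-article result. I'll look at the plastic before ordering further assays, and credit the coating only if it outperforms uncoated mesh.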